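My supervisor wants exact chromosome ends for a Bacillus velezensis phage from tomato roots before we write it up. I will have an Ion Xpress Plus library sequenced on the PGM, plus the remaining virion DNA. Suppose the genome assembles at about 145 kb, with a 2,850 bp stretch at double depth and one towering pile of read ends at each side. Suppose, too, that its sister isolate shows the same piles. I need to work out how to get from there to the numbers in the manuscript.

I should place both ends by run-off Sanger sequencing of virion DNA, and use the piles only to aim the primers. With Bacillus phages carrying long direct terminal repeats, this library preparation and instrument can give a dominant peak about 75 bp inside the true end. It matches the coverage step and recurs across isolates, so the sister phage would not settle anything. Taking such a peak literally would make my repeat too short.

First, I will confirm that reads bridge the contig ends and mark the doubled region, where the two repeat copies have collapsed.

Second, I will match its borders to the strongest 5′ and 3′ read-edge positions. Those are my candidates.

Third, I will design an outward-facing primer inside the repeat for each end, starting 150–250 bp from its candidate. I need both, since one end can be accurate while the other is off. That also rules out simply adding 75 bp to each side.

Fourth, I will sequence directly from the virion DNA. A PCR product would only show me the ends of the amplicon.

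Fifth, I will inspect each trace. The primer binds both repeat copies, and extension runs off the chromosome from one while continuing into the genome from the other. I therefore expect the signal to roughly halve, with an untemplated A added by Taq. The last base before that A is the terminus. If I see neither sign, I will walk further with another primer and keep that end marked unresolved meanwhile.

Sixth, I will recalculate the repeat as its right coordinate minus its left, plus one.

For now, the draft would give 2,850 bp as a likely minimum, noting that either end could lie roughly 75 bp further out. I will set aside virion DNA today and put the two Sanger-defined ends in the final manuscript.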